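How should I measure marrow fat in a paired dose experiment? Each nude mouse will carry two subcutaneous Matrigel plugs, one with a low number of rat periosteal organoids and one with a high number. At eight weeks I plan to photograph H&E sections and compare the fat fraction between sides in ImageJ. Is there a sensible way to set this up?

Most people would threshold the white areas and filter for roundness. That also captures the fat-like vacuoles these grafts contain, which test negative for perilipin and Oil Red O. Pairing will not remove them. Leftover Matrigel is a likely but unconfirmed source, and lipid that the stains miss is another possibility.

Before embedding, keep a fixed piece of each plug out of solvents and cut frozen sections. Run both stains on adjacent sections, with fatty marrow processed the same way. Once that control stains properly, measure only spaces that have both lipid and perilipin-positive rims.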